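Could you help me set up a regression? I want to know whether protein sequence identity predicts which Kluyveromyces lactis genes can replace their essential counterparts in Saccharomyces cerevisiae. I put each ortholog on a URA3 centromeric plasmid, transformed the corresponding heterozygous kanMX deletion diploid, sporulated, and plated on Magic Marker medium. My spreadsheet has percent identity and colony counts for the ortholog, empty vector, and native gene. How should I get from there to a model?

The usual approach codes every vector-like plate as zero, but plating can overlook about a third of genuine complementation, including partial rescue and even native-gene rescue. Your model could end up predicting visibility on plates. Fix the labels first.

Dissect tetrads for all negative and ambiguous orthologs, with both controls, even where the native plate looked good. Allow a week on nonselective medium. Start with twenty tetrads each, continuing until about fifteen wild-type spores carry the plasmid. Test all survivors, especially small or third ones. A rescued spore is G418-resistant, grows without uracil, and cannot grow on 5-FOA.

Code recurring rescue as one, flagging it as partial when colonies are consistently smaller than native-rescued ones. Clear plating positives also earn a one once plasmid dependence is confirmed. Reserve zero for adequate dissections without rescue. Exclude genes as unresolved if the native control fails in tetrads or empty-vector deletion spores live.

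That miss rate is loosely established and labs disagree, so keep both sets of labels and check whether your regression changes between them.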